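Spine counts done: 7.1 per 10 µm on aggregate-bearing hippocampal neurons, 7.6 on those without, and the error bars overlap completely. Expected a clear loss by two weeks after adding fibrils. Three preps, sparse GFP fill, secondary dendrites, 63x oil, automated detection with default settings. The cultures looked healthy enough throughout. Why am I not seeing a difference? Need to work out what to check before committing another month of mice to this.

There may really be little spine loss at two weeks, since neurons can carry aggregates for a good while without degenerating. But your difference is about 7%, and three preps probably can't distinguish that from either zero or a modest loss. Calculate the difference within each prep and its confidence interval, as overlapping error bars don't test a paired comparison.

The first technical check is detection. Default settings often miss thin spines and merge neighbours, which can flatten a difference. Have someone count about 20 segments per group blind and compare with the software, looking at spine head size too. Check that sampling was around 70 nm per pixel with z steps of 0.3 µm or less.

Next, consider your comparison. If the negative neurons came from fibril-treated wells, both groups may have lost spines, which only vehicle-treated sister cultures will reveal. If they're P301S transgenic, cells without aggregates may carry diffuse or punctate phospho-tau that detergent extraction hides. This varies between systems and may not affect spines, so compare AT8 on unextracted seeded and vehicle coverslips, and score such cells separately only if seeding raises the signal. Also check whether the counted dendrites themselves contained aggregates, and whether choosing bright, attractive GFP cells excluded the affected ones.

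I'd commit no more mice until that reanalysis is done. If manual counts reveal a loss, retune the detection and rerun your images. If they agree, add vehicle controls and a three- to four-week time point to one already planned prep, then size any further study from your variance. If the interval excludes a loss you'd care about and both groups match vehicle controls, report that and move on.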